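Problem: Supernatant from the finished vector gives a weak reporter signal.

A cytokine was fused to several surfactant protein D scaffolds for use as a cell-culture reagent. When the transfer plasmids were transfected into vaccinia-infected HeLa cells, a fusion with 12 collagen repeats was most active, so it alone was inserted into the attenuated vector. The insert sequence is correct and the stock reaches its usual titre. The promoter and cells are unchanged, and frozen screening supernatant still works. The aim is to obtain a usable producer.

Expression from a plasmid in infected cells does not guarantee expression of the same cassette from the viral genome. Collagen-containing fusions can drop far enough to be overtaken by a collagen-free design that screened lower. The mechanism is unknown, and the evidence extends to only one partner in the Copenhagen strain, so confirm the diagnosis.

**Check:** Run screening and recombinant supernatants on a reducing immunoblot against a shared epitope. A faint recombinant band means poor yield. A normal band suggests a problem with function or assembly.

**Remedy:** Make a recombinant of the best active collagen-free design. Keep its N-terminal peptide and coiled coil, and try a flexible linker before the cytokine. Repeating the transfections cannot reveal genomic yield, and the next collagen variant may fail too. Compare verified, titred stocks of both viruses in HeLa cells at identical multiplicity and harvest time. Retain the one whose supernatant reproducibly reaches a fixed, unsaturated signal at the greater dilution, and check its replication against empty vector.

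**Prevention:** Use the screen for shortlisting, and build a collagen-free virus alongside the winner from the start.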